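A hasty reader would dismiss a malaria protein as the cause of red cell clumping on learning that non-clumping parasites also transcribe its gene. Yet the true adhesive protein can be weakly transcribed there, while one exclusive to clumping parasites contributes nothing. Demanding complete absence eliminates real candidates that show a little of the forbidden property.

**Worked case**

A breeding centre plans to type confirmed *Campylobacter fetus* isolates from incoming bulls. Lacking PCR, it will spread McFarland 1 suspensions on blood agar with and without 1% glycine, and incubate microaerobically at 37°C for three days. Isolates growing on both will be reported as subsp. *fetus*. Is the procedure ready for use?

This plan also recognises its target by an absence, leaving no room for modest exceptions. Subsp. *venerealis* stands where the adhesive protein did, and growth on glycine disqualifies it just as weak transcription disqualified the protein. A bull carrying a slightly tolerant strain could consequently be cleared of a notifiable venereal infection.

The procedure needs changing. Subsp. *venerealis*, biovar intermedius included, can grow at up to 1.1% glycine, so only growth beyond that supports subsp. *fetus*. Add plates at, for example, 1.1, 1.2, 1.3 and 1.5%, counting the blood in the final volume because each 0.1% is just 1 g/L. The evidence for the boundary is thin, so check it with genetically typed *fetus*, classical *venerealis* and intermedius strains. Send every result that affects breeding certification for genetic confirmation.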